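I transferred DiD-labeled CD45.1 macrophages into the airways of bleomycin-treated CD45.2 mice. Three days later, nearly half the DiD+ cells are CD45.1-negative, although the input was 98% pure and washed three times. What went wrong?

Most likely the transfer worked, and host phagocytes picked up the dye. Many transferred macrophages die in an injured lung, and their labeled membranes get eaten, which washing can't prevent. Your experiment is probably still usable if you identify donors as CD45.1+ CD45.2-negative, regardless of DiD.

These are the causes I'd consider, likeliest first:

1. Host cells ate donor cells or membrane fragments. They will be CD45.2+ and usually dimmer for DiD than true donors. To reduce this, harvest gently, aim for over 90% viability after labeling, and instill within an hour, keeping the cells on ice.
2. Host autofluorescence is entering the DiD gate. Bleomycin produces large, foamy macrophages with high background, so set the gate on bleomycin-treated mice given unlabeled cells. Check spillover from neighboring far-red channels too.
3. Dye aggregates came along with the cells. They can pellet through all three washes. Label at about 1 to 5 µM for 15 to 20 minutes at 37°C, wash in medium containing serum, change tubes, and check for free fluorescent specks under the microscope.
4. CD45.1 staining is missing real donors. Suspect this if the cells are DiD-bright and negative for both alleles. Use Fc block, titrate a bright conjugate on donor cells put through the same processing, and exclude dead cells and debris.

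The quickest test is to stain for CD45.1 and CD45.2 together and compare DiD intensity among live singlets. In your existing files, a dim CD45.1-negative smear beneath a bright donor population would already favor uptake or background. Treat double positives cautiously, since they may be doublets or host cells carrying donor membrane.

Next time, harvest a couple of mice at two hours. A host signal that starts low and grows by day three favors uptake from donors, whereas a strong early signal suggests aggregates or dead input cells. Report absolute donor counts using beads, because host influx distorts percentages.

For flow, I'd simply drop DiD. If you need a label, CellTrace Violet binds covalently and transfers less, while for imaging I'd use reporter donors and confirm them with CD45.1 staining.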